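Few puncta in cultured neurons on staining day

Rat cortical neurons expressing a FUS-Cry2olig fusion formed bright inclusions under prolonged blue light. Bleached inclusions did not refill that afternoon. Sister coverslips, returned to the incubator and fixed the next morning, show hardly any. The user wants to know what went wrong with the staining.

The inclusions may have dissolved before fixation. Brief bleaching recordings cannot establish permanence: in worms, TDP-43::Cry2olig inclusions can be immobile at six dark hours yet disperse around twelve. Evidence across labs is mixed, so test your cultures before changing antibodies.

Image separate live coverslips at 0, 1, 6, 12, 16 and 24 hours after lights-off. Subtract matched unilluminated counts, then divide by the corrected starting count. Falling values with mainly nuclear signal in intact cells indicate reversal. Fix while that fraction remains near one, or immediately at lights-off until you know.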